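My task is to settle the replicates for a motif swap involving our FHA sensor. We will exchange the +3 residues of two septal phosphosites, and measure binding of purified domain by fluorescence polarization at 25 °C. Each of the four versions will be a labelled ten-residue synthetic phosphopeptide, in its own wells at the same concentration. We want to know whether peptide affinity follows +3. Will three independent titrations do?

This resembles attempts to move a binder by moving its favourite residue. Those can fail when the partner has more to offer than the motif. In bacteria, an FHA sensor can stay on its old target after a swap, probably through a second surface or a greater supply of accessible phosphothreonine.

Both explanations need something that these wells lack. A ten-residue peptide carries no distant surface, and each is supplied separately in an equal amount. My question is also confined to peptide affinity.

I'll therefore run the ordinary design, with three independently prepared titrations per peptide, each of about twelve concentrations spanning the binding transition. I'll fit each curve separately, and compare the dissociation constants of each original and its swapped version, with confidence intervals.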